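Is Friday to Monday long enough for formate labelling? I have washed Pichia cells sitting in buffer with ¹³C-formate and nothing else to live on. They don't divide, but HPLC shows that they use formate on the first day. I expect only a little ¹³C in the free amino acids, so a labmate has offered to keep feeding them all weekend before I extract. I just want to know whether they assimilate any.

Extract on Saturday, after roughly 24 hours. Free amino acids turn over, so they can lose label even while you keep feeding. Cells living on formate alone probably starve, and unlabelled carbon from their biomass then dilutes those pools. By Monday, expect weaker labelling in most of them, although methionine may hold up.

Assay formate at each feed and calculate the concentration lost per hour per OD unit. If that drops sharply before Saturday's harvest, extract immediately. The timing has only thin support, so keep a spare flask until Monday to check it.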